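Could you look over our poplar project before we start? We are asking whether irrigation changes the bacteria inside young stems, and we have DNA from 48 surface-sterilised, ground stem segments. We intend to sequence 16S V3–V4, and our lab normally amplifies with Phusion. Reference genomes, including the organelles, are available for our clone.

Expect plastid reads to crowd out bacteria with standard primers. Using your references, end the reverse primer on a conserved bacterial base that poplar chloroplast lacks. If none exists, choose another approach.

Above all, have the last two bases joined by a phosphorothioate bond, or amplify with non-proofreading Taq. Phusion will otherwise probably excise the mismatch and copy chloroplast anyway.

Not every lab sees the same behaviour, so sequence a few stems with original and redesigned primers to confirm suppression. Set depth from your lowest bacterial fraction. Mitochondria will probably persist, and healthy stems may fall below the provisional 30–90% bacterial range for grapevine galls.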